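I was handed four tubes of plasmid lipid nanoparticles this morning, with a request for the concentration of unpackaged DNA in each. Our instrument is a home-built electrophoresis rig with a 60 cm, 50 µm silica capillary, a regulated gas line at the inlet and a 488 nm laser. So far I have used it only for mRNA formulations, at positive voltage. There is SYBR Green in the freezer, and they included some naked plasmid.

My mRNA settings won't do. The particles will stain and move alongside free plasmid, and different hardware doesn't change their similar mobilities. I need a neutral coating to stop electroosmosis, plus negative voltage, to get the DNA out first.

The usual starting point is −10 kV and 0.6 psi over 40 cm, so I'll try −15 kV and 0.9 psi forward to preserve field and flow. That's untested on this rig. I'll make sure added plasmid raises the leading peak proportionally before reading it against matrix-matched standards.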